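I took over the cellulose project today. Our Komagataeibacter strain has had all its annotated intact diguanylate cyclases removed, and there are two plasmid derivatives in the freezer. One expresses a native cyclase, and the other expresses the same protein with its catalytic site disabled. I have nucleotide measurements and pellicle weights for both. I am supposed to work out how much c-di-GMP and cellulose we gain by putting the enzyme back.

A gain needs a starting value, and neither strain gives me one. The disabled protein could itself drive a substantial pool below detection, making the gain look too large. That behavior is known from one strain and reports elsewhere vary, so I have to check ours.

My priority is to put empty vector into the deletion strain. I will grow it with both derivatives and an empty-vector wild type, using identical inducer, antibiotics and harvest phase. For both nucleotide and cellulose, active minus empty gives the gain, disabled minus empty gives the dead protein's effect, and active minus disabled tests the need for catalysis. Nondetects go in as upper bounds. Until then, our baseline is undetermined.

What if the empty-vector strain still contains c-di-GMP? The deletions would have skipped pseudogenes, so I will look for catalytic domains surviving downstream of premature stops or frameshifts, with possible restart codons nearby. Any candidate that raises c-di-GMP when expressed gets deleted and compared with its immediate parent. I will cross-check with a riboswitch reporter at several culture ages.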